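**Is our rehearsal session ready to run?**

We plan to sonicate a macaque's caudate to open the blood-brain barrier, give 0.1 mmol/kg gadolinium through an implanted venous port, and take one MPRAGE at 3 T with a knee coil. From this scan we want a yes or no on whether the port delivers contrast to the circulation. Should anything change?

**Best answer**

You will have one picture of a tracer that can be in both blood and tissue. That misleads when the answer depends on telling the two apart, or on finding a faint deposit against a varied background.

It matters when outlining an opening. MPRAGE can hide enhancing gray matter, while a flatter gradient echo image leaves bright vessels that resemble leakage. For that job, T1-SPACE, a turbo spin echo that darkens flowing blood, is preferred, although labs report mixed results and you would need to check it locally.

Your question, however, is only whether gadolinium arrived. You could miss the caudate opening entirely and still answer it, because tissues without a barrier enhance plainly whatever the ultrasound does. Run the MPRAGE as planned, and look for the normal enhancement of the choroid plexus and nasal mucosa.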